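An assay that needs two things to happen will miss cases where only the one you care about does. Take viruses that infect bacteria. We recognize a host by plaques, the holes that form in a bacterial lawn. But a plaque takes sustained spread through agar, and a virus can produce offspring without ever making one.

Or take a helicase, the motor that unzips DNA. To see whether it can pass an obstacle, we measure unzipped product. Put the obstacle on first and the product can fall, probably because the motor has trouble getting aboard. We blame its movement, when our measurement required boarding too.

Now try this one.

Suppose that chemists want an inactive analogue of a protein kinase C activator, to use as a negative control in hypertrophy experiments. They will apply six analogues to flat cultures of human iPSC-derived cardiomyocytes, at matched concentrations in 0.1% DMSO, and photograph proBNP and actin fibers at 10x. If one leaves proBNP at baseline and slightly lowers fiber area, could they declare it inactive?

What are the two things here? The analogue must trigger signaling, our counterpart of making offspring or passing the obstacle. Then the cell must change enough to be seen. If only the first happens, the chemists adopt an active compound as their negative control, and later comparisons against it understate the effect. Unlike the helicase workers, they have no order of addition to reverse, so they must measure closer to the signal.

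Here is what you couldn't deduce. In these cells, even endothelin-1 can lower fiber area by about a fifth while intensifying the stain, and both imaging readouts can miss two- to fivefold increases in NPPA or NPPB mRNA. So run qPCR for both genes at 24 hours, in independent differentiations. Accept the analogue only if endothelin-1 and 10 nM bryostatin-1 respond while its upper confidence limits remain below a threshold set from vehicle variation.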